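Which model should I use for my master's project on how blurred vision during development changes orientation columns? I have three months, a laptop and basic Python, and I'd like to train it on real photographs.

I'd use GCAL (Stevens, Law, Antolik and Bednar, 2013). It grows realistic orientation maps through Hebbian learning, accepts photographs, and develops gradually, so you can add or remove blur at any age. Its original simulator, Topographica, is dated and awkward to install, so allow three weeks to write a small NumPy version.

Start with a cortex of about 48×48 units and the published parameters, and reproduce a normal map before changing anything. Then train on patches from a few hundred grayscale photographs for 10,000 to 20,000 presentations. Try Gaussian blurs with sigmas of 0, 1, 2 and 4 pixels, using the same five seeds for each. Measure orientation selectivity, column spacing and map stability, then restore sharp images partway through to test recovery. Keep the last month for writing.

Blur also lowers contrast, so include a sharp, contrast-matched control. Probe at several spatial frequencies too, or a shift toward coarser tuning could look like lost selectivity.

If you have no map by week four, topographic ICA is simpler to get running, but narrow your question to the final receptive fields. Its grid lacks GCAL's smooth retinotopy, so its apparent columns typically vanish when you plot each unit's orientation at its receptive field center in the image. Its whitening step can also undo your blur, so add a little fixed noise after blurring. A Kohonen map is easier still, but better as a warm-up, since it handles raw photographs poorly.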